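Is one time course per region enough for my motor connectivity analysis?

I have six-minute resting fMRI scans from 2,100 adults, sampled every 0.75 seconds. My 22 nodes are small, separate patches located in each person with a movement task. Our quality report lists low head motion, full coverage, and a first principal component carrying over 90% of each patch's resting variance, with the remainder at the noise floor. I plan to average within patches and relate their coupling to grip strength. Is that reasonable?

Take the mean time course of each patch, as you planned. What matters most is that each node is well described by a single signal, and yours are.

A small node count becomes a concern when roughly 25 modes must describe the whole brain. Each then spans a broad network, whose leading component may hold half the variance or less. Temporally distinct parts get merged, which probably produces spurious edges that vary between people. In large cohorts analysed with stochastic PROFUMO, the remedy is to fit 100 to 150 modes and verify that the added ones survive.

Your report, however, puts over 90% of each patch's variance in one component and leaves only noise. There is no second signal to separate, so the ordinary analysis applies.

1. Apply your usual removal of motion effects, physiological artefacts and slow drift, identically for everyone.
2. Average the voxels within each patch, and standardise the 22 resulting series.
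3. Form each person's correlation matrix C, and compute P = inverse(C + 0.01I), where I is the identity matrix. Treat 0.01 as a starting value for the regularisation.
4. Obtain partial correlations as r_ij = −P_ij / sqrt(P_ii × P_jj), and convert them with z = atanh(r). The upper triangle gives you 231 edges.
5. Repeat the calculation on each half of the scan to see how reliable the edges are. Six minutes leaves sampling noise even with well-defined nodes.
6. Regress grip strength on each edge, adjusting for age, sex, body size and head motion, and correct for the 231 tests.

When you write it up, describe each edge as the association between two patches after accounting for the other 20. Input from regions outside your set can still contribute, so an edge does not establish a direct anatomical connection.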